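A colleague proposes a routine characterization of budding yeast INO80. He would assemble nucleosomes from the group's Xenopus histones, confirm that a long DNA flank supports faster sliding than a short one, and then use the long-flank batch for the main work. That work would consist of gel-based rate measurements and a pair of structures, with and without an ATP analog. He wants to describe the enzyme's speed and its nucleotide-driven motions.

He should make the main batch with yeast H2A, H2B and H3, keeping only H4 from the Xenopus supply. That combination slides within twofold of fully yeast nucleosomes.

As written, the plan would pass its own quality check and still mislead him twice. Going from an 80 bp flank to 40 bp costs about a hundredfold in rate with histones from either species, so the check would raise no alarm. Yet his long-flank rate would be roughly fiftyfold too low at 10°C. His structures would also look alike, whereas on yeast nucleosomes ADP/BeFx brings the ATPase lobes together and most particles lose Arp8 module density.

Two smaller changes follow from the switch. Sliding at 30°C will be nearly complete in seconds, so he should cool the reactions to 10°C or use 80 µM ATP in place of 1 mM. He should also tally good particles without Arp8 density in both datasets, since they are part of the response. With those revisions, he should go ahead and begin expressing the three yeast histones.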